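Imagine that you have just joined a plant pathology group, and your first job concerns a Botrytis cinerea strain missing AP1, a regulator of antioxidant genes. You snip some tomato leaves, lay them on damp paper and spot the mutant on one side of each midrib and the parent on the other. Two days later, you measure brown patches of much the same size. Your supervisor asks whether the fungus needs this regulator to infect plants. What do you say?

A mutant's virulence depends on the leaf beneath it. Detached tomato can conceal antioxidant defects, and ap1 mutants can falter on attached bean and Nicotiana benthamiana while looking normal on Arabidopsis. So you ask for all four hosts.

First confirm that independent transformants agree and grow and germinate normally. Then inoculate everything together with ungerminated spores, using three runs, five plants per host and at least three spots per plant and strain. At 48–60 hours, count lesions, subtract the droplet area and divide by the parent's mean for that host and run. Fit strain, host and their interaction, allowing for run and plant. If they interact, answer host by host.

Is the plant's oxidative burst responsible? Divide the mutant/parent ratio on RBOHD activation-impaired Arabidopsis by the ratio on normal plants, with a confidence interval. Above one supports preferential rescue, though a strain with no Arabidopsis defect leaves little to rescue.

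The evidence behind this host ranking is modest, so compare attached with detached tomato before you blame the species.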